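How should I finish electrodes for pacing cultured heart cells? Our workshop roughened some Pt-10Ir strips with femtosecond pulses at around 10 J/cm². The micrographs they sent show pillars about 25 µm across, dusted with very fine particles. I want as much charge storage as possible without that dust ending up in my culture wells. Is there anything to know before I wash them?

Most people would sonicate for a minute in ethanol, but that strips useful texture along with the dust. Chunks reaching 5–10 µm can come away, and charge storage drops even though the pillars still look convincing.

Ask for CO₂-snow cleaning instead. It chips the surface less, with fragments up to 2–4 µm, gives about the same stability and tends to keep more capacity. Fix a spare strip down and spray at roughly 30° to the stage. View the same places beforehand and afterward at about 1,000×, 5,000× and 20,000×, and settle on the gentlest distance and duration that lift the dust.

Next, put at least three sprayed and three untreated strips through 45 voltammetry cycles in phosphate-buffered saline (50 mV/s, −0.6 to 0.8 V against Ag/AgCl). The sprayed surfaces should change much less. Untreated strips will probably store more charge, but some of it sits on particles that will shed. This advice rests on short saline tests, so inspect your strips again after pacing in culture medium.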